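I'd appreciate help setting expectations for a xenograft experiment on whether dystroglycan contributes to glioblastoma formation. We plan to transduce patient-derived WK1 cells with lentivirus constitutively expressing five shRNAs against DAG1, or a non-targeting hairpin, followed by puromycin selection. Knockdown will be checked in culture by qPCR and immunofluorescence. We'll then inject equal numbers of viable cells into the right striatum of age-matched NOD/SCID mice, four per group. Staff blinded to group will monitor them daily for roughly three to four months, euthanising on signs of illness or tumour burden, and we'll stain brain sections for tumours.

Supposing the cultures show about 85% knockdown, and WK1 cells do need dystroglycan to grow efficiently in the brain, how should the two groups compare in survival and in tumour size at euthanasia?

The knockdown mice should survive longer, and some may still be well when the study ends. Tumours in mice euthanised for illness should be broadly similar in size in both groups, while knockdown mice reaching the end without signs should have smaller tumours or none detectable.

Mice become ill at roughly comparable intracranial burdens, so slower growth mainly changes when they reach that point. Similar sizes at different times would therefore support your hypothesis. To compare size directly, you would need imaging or a cohort collected on a fixed day.

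Could DAG1 expression return over months without puromycin and erase the difference? Some silencing or outgrowth of poorly suppressed cells is possible, but integrated hairpins are inherited at division and commonly stay active over this period. Starting from a selected population with 85% knockdown, escape would have to be early and extensive to abolish the effect. As a rough illustration, if a tenth of the cells grew normally from the outset, they would still need over three extra doublings to make up the deficit. Escape is thus more likely to shorten the survival advantage than remove it, and staining your sections for dystroglycan will show whether late tumours regained it.

Use Kaplan–Meier curves and a log-rank test, censoring healthy survivors at the end. Four mice per group can reveal a large, consistent delay, although its length will be estimated only roughly.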